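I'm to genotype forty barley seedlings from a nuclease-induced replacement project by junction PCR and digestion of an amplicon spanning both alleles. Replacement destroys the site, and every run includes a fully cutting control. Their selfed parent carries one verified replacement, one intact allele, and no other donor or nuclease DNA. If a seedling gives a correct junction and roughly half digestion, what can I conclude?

The control disposes of partial digestion as a worry. Still, I'm inferring a genotype from bands, which fails when different arrangements produce the same ones. Among primary transformants, recombined donor elsewhere or changes outside the germline can mimic this pattern. There I'd prefer fully resistant plants, even with oversized junctions, since they probably had stronger cutting.

That mimicry needs stray donor or cells edited differently, and this parent passes on neither extra donor nor nuclease. Each seedling simply inherits two alleles of known structure.

So I can conclude that the seedling is a replacement heterozygote. I'll score all forty normally, expecting fully cut, half-cut and resistant plants in about a 1:2:1 ratio.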